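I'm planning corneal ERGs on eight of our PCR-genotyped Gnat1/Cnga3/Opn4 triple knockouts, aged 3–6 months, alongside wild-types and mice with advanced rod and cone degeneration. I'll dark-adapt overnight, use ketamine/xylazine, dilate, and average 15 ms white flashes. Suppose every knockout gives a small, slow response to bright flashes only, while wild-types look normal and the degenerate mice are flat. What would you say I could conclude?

With a small signal seen only after bright flashes, I'd first consider a photoelectric artefact at the electrode or pickup from the stimulator, since averaging preserves both. To explain your result, though, it would have to appear in all eight knockouts and none of the degenerate mice under the same recording conditions. Their flat traces make that unlikely, and also argue against a generic response to heating.

I'd next ask whether the residual response really requires an unfamiliar photoreceptor. Your knockouts remove particular signalling components, while leaving rhodopsin and much of the rod machinery in place. Rods lacking Gnat1 still have their own cyclic nucleotide-gated channels, which do not need Cnga3. A little alternative G protein, such as cone transducin, could couple rhodopsin to those channels with very low gain. That would give just the insensitive, small response you describe, so this possibility matters for interpretation. Melanopsin ganglion cells are a poor candidate, since their pigment is deleted and they contribute very little to a corneal flash ERG anyway.

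A genotyping error is less persuasive. Intact rod transducin would give large responses to dim flashes, and functional cones should give faster responses. A mistake would also have to affect all eight animals.

You could conclude that these triple knockouts retain a real, low-sensitivity retinal light response that does not require Gnat1, Cnga3 or melanopsin. Its absence in degenerate mice points to an outer retinal origin, most likely rods, although degeneration also alters downstream circuitry and so does not identify the cell conclusively. You would not yet have shown a new photopigment, a particular transducin substitute or useful vision. Spectral sensitivity peaking near 500 nm would fit rhodopsin, though it is hard to distinguish from mouse M-opsin, and loss of the response after additionally deleting Gnat2 would test the likeliest mechanism.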